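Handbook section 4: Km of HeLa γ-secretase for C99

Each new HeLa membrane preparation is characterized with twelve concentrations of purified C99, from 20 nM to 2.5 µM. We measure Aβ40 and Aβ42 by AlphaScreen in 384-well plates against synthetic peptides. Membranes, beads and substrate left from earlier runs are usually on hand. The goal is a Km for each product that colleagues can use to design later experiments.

1. **Purify C99 on the assay day and use it immediately after neutralizing and quantifying it.** Frozen leftovers, especially those over a week old, can give erratic low-substrate signals despite a healthy plateau. Only one laboratory's experience supports this, and no safe storage period is established.
2. **Prepare the enzyme while the column runs.** Solubilize in fresh 1% CHAPSO, dilute, and preincubate for two to three hours at 37°C, so the substrate never waits. React at 0.25% CHAPSO.
3. **Read without delay against standards containing matched C99, ideally under 5 nM.** Waiting encourages aggregation, and C99 competes for the N-terminal antibody.
4. **Read the three lowest reactions at several dilutions within the linear range.** Concentration multiplied by dilution factor must hold steady within replicate error. Aggregates are thought to bridge beads in real samples, and synthetic peptides will not reveal this. If every range fails, return to step 1.
5. **Fit each product separately to v = Vmax[S]/(Km + [S]).** The product mix shifts with substrate, so record both constants as apparent.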